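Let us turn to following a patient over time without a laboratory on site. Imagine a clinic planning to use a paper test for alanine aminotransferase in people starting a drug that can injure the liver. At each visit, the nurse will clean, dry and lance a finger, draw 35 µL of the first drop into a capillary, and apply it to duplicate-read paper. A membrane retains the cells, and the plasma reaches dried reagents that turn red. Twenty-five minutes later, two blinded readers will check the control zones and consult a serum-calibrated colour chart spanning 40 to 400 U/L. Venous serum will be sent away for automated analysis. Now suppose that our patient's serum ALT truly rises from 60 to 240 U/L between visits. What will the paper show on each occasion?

Let's imagine that the second visit gives a falsely reassuring colour, although the control zones look fine and both readers agree. Working backwards, we need something that changed either the sample or the amount of colour made per unit of enzyme, without stopping flow or killing the reagents.

We reach the first drop, which can contain tissue fluid that the controls cannot recognise. How much would we need? Even if that fluid contained no ALT, it would have to make up about a sixth of the liquid reaching the reagents to bring 240 down to 200, half to bring it to 120, and three quarters to make it look like 60. A freely flowing 35 µL sample from a dried finger is overwhelmingly blood. A modest low bias is plausible, especially with hard squeezing, but dilution sufficient to hide this rise is not. Similar proportional dilution at both visits would also preserve the fourfold change.

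Next we ask whether a serum chart suits whole blood. The membrane removes the cells, so the reagents see plasma, whose ALT activity is close to that of serum, and we need no correction for the volume occupied by red cells. Finally, colour development depends on temperature and time. With the reading fixed at 25 minutes, a few degrees of room variation might shift the result by roughly 10 to 25 percent, far short of cancelling a fourfold increase.

So we expect a faint colour near the bottom of the chart at the first visit, roughly 40 to 80 U/L, and a clearly deeper red at the second, roughly 180 to 280 U/L. The fingerstick readings may run somewhat below the serum values, and visual matching will be coarse, but the paper should plainly show the rise and prompt clinical review while the venous result is awaited.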